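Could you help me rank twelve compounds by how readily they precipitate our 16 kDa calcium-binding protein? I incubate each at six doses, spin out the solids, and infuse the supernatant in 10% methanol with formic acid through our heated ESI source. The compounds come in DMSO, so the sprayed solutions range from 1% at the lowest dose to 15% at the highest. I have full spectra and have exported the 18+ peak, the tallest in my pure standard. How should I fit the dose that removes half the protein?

A protein's charge envelope depends on how much DMSO is sprayed with it. In a heated source, roughly 5–15% can shift even an acid-unfolded protein downward, by two or three charges at your top dose, although DMSO's low volatility might suggest the opposite. Your 18+ peak could therefore fade without any precipitation, making inactive compounds look potent.

Before fitting, do the following.

1. Spray compound-free protein at all six DMSO levels with unchanged source settings, flushing between runs. Finish with a DMSO-free control to reveal carryover.
2. Compute Σ(zI)/ΣI for each, where I is the intensity at charge z. At 10–15%, anticipate about 0.85–0.9 of the DMSO-free value. Other groups' experience is mixed, so let these controls decide.
3. At each level, find the adjacent charge states with the largest summed intensity, and re-extract your samples there using m/z = M/z + 1.007, with M the average mass.
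4. Divide each sample's sum by that of its DMSO-matched control.

Fit those fractions against dose and rank the midpoints. Next time, keep DMSO equal in every tube.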